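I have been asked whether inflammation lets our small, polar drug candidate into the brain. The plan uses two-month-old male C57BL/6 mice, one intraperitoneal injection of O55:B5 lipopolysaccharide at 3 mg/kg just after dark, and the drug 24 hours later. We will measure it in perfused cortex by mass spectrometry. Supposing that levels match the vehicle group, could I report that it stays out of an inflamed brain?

That claim depends on one challenge having really breached the barrier. A challenge mild enough for every animal to survive may fall short of doing so, and the strength that succeeds may already be fatal to some. A sick-looking mouse doesn't tell me that the breach occurred.

In these mice, even fluorescein may scarcely enter after a single 3 mg/kg dose. I could end up declaring our drug excluded when the barrier was simply still closed. Moving to 5 mg/kg risks buying some leak with deaths.

To make a negative informative, I will change to two injections of 2 mg/kg, 24 hours apart, each an hour after lights-off, and test a day after the second. Nobody knows why, but this can open the barrier to fluorescein consistently with negligible mortality. It hasn't held uniformly across labs, so I'll first check survival and fluorescein uptake against vehicle in a small cohort. Only with that leak confirmed will I test the drug under the two-dose regimen.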